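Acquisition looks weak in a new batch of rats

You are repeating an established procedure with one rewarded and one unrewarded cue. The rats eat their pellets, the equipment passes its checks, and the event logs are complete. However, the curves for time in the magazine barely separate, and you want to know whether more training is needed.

Only time has been plotted. Batches trained identically can differ in style, with discrimination appearing in entry counts or arrival speed instead.

Before extending training, recover entries, time and reversed latency (cue duration minus latency) per trial, entering zeros for inactivity. For each rat individually, standardize these over all cues and sessions together and compute first principal component scores, with higher meaning stronger approach. Present all four by cue and session. The composite is only lightly validated, so check it against the raw curves. Conclude that a rat has not learned only when all four agree.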